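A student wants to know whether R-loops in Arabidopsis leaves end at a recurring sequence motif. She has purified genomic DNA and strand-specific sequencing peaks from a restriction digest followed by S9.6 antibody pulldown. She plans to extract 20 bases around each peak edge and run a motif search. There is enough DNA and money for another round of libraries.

**1. Why not search the existing edges, as usual?**

Most mark restriction sites, so she would rediscover her enzymes' recognition sequences.

**2. How should she obtain meaningful edges?**

She should digest fresh DNA with 5 U of mung bean nuclease per 100 µl overnight at 37 °C before purification, sonication and pulldown. This removes displaced strands and cuts junctions while largely sparing hybrids. She can then search around read-start pileups.

**3. Would S1 nuclease serve equally well?

No. At comparable doses it shifts boundaries and gives less faithful strand-specific maps, misplacing her search windows.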